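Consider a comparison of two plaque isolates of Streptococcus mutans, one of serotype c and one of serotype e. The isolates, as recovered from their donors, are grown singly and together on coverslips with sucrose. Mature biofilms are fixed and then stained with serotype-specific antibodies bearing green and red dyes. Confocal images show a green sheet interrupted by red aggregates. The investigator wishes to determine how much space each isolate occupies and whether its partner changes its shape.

Whether a label can reshape a developing biofilm depends on when it is present. Genetically encoded reporters accompany cells throughout growth, and limited evidence indicates that an mCherry construct can aggregate one isolate without affecting another. Such experiments call for making both reporter versions of each isolate and comparing their structures before mixing. Here, the antibodies meet a finished, fixed biofilm. One color per isolate is therefore sufficient, and the standard analysis applies.

First, use the single cultures to confirm that each antibody recognizes only its intended isolate, and use a general counterstain to check that labeling reaches the aggregate interiors. Next, compare single cultures and 1:1 mixtures started at equal total inoculum, sampling at least five fields per coverslip in three or more independent experiments. Determine each isolate's height, volume per area and overlap with its neighbor, viewing the stacks from the side as well as from above. A reproducible difference between an isolate grown alone and in company can then be read as an effect of coculture.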